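A marker that seems exclusive often extends to populations left out of its validation. In mouse brain slices, cells with the staining pattern and electrical behaviour of mature oligodendrocytes, which insulate nerve fibres, may still be immature. The two stages share that profile, so establishing maturity takes separate evidence, such as visible myelin sheaths.

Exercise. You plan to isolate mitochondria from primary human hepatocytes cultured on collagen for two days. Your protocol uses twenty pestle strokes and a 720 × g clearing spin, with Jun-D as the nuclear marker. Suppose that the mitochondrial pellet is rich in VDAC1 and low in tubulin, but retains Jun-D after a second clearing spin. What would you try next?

Solution. The only evidence for nuclei is one protein, and a protein shared between compartments cannot distinguish them. Just as young cells are scored as mature, Jun-D within mitochondria would be scored as nuclear debris. A third spin would then sacrifice scarce material for nothing.

Jun-D and c-Jun are known mitochondrial residents in the liver cancer line HepG2. Primary hepatocytes may or may not match it, so the band leaves contamination undecided. Your equivalent of looking for sheaths is to probe for a structural part of the nucleus, histone H3.

Run 15–20 µg per fraction, transfer to a 0.2 µm membrane, and verify strong nuclear H3. If the mitochondrial lane clearly contains H3, homogenize more gently next time. If it has essentially none, keep the preparation despite its Jun-D.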